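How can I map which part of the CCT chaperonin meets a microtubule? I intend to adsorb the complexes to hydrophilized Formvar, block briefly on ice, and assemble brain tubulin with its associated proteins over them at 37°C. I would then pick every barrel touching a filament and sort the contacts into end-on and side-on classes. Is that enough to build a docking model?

First establish that there is binding to map. The film itself holds microtubules after a short cold block, and barrels with a favored resting orientation could turn chance contacts into a convincing pattern.

Make companion grids with latex beads near CCT's size, and process everything together. Following adsorption, block on ice in 10% goat serum (10 minutes) and 5% bovine serum albumin (3 minutes), each in 20 mM Tris-buffered saline at pH 7.5. Wash in cold tubulin buffer and reblock in 10% goat serum at 37°C (15 minutes). Both serum solutions need 1:100 protease inhibitor cocktail. Expect fewer stray microtubules, though some will persist.

Look at your tubulin without CCT too, since certain preparations carry particles that sit on filaments and could be picked as barrels. Leave those out, then divide touching particles by total particles for CCT and for beads.

If the fractions are similar, shelve the model. If CCT's is clearly higher, go on to classify orientations, treating the picks as a mixture of bound and accidental contacts.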